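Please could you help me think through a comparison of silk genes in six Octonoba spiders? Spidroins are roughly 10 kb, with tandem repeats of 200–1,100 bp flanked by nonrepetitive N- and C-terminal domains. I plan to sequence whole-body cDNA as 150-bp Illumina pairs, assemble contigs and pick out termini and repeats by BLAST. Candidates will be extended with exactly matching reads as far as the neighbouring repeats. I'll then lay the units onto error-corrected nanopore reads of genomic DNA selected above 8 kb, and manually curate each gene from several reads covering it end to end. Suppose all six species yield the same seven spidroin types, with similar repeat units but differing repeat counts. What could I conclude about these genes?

The first concern is joining one gene's N terminus to another's C terminus. Your 150-bp reads, from fragments of a few hundred bases, cannot bridge a roughly 10-kb array, so Illumina assembly alone could easily do this. But your final structures rest on single genomic molecules spanning both ends. A false join would have to recur in several independent nanopore reads, which is very unlikely. Spanning reads are also attainable: roughly half the 20-kb reads covering a given point in a 10-kb gene will contain all of it. The 8-kb cutoff is only a lower limit.

Next, could sequencing errors change the counts? Even a raw error rate of roughly 10%, mostly substitutions and small indels, leaves a 200–1,100-bp unit recognisable, whereas miscounting requires gaining or losing a whole unit. Error correction can smooth differences between near-identical copies, so check the arrays against raw reads, but the counts should hold.

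The more relevant limit is variation within species. Tandem arrays gain and lose units readily, and two alleles in one spider can differ by several repeats. If each species is represented by one or a few animals, a small difference between species could be ordinary polymorphism. That limits calling a count species-specific, although the measured difference remains real.

You could conclude that these species share seven spidroin types, most simply inherited from their common ancestor, and that repeat sequence has been conserved while array length has changed, plausibly through unequal crossing over or replication slippage. Terminal-domain trees would confirm which genes are orthologues. Report the counts as those of the sampled alleles, and treat seven as the number detected, since whole-body cDNA can miss rarely expressed genes. Whether the length differences affect silk properties would need separate measurements.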